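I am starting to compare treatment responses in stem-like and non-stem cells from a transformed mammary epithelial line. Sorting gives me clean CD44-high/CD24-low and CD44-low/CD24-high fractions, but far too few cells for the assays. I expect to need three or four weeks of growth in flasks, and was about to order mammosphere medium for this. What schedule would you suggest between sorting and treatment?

Expand both fractions as attached cultures in supplemented medium with 10% serum, which can keep them distinct for about a month. Mammosphere medium enriches stem-like cells in suspension largely because other cells die. On plastic, it lets them produce epithelial CD44-low/CD24-high cells within two weeks, and you would also lose your non-stem culture.

1. Start from fractions above 99.5% purity.
2. Plate them in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone.
3. Split each according to its measured growth.
4. Stain for CD44 and CD24 every week and on treatment day, gating against parental cells. If the stem-like culture develops epithelial islands, check the medium before sorting again.
5. Confirm on spare cells that only the stem-like fraction forms spheres through two rounds in ultralow-attachment wells.

This advice rests on one cell model, and experience elsewhere varies. Before committing, give both fractions 14 days in each candidate medium and inspect survival, markers and shape.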